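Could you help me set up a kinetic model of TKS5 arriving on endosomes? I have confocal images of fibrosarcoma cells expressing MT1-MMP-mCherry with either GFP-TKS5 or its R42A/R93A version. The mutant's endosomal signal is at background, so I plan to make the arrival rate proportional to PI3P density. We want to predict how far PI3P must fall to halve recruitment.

Measure R42A and R93A separately before fitting any PI3P term. Your double mutant disables both lipid binding and association with MT1-MMP, so the model would exaggerate PI3P dependence. R42A removes detectable phosphoinositide binding, yet should retain MT1-MMP association and most recruitment. R93A mostly spares lipid binding but eliminates association and recruitment.

Confirm this in your system with lipid strips, MT1-MMP co-immunoprecipitation and endosomal intensities at matched expression. Then estimate the lipid contribution from R42A and give MT1-MMP its own term. With MT1-MMP overexpressed, even complete PI3P removal may not halve recruitment.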